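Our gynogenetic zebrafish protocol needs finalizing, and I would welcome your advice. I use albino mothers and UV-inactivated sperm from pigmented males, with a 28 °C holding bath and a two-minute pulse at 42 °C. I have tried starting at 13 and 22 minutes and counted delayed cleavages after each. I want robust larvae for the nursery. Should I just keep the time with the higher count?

Taking the higher count would reward genome doubling while overlooking heat injury. Your two times straddle the best-tolerated stage, a lull of about two minutes after the pronuclei fuse and before mitosis begins.

Try 18 minutes instead. Confirm when fusion ends in stained, unheated embryos, and test two-minute increments around it alongside your current times, using several clutches. Raise all cleanly delayed embryos, whichever division stalled, and verify that they are albino and diploid. Compare next-day appearance and swim bladders at days five to seven. Track larvae per egg too, since improvement there remains unproven.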